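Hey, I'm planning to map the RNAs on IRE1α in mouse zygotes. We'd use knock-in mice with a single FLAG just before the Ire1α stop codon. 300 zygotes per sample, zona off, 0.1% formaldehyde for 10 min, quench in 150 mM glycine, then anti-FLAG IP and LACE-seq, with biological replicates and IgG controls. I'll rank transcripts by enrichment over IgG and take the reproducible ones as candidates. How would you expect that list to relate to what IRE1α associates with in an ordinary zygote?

The first thing I'd consider is whether the tag changes the protein, since IRE1α's RNase domain lies at the C-terminal end. To reshape your list, it would have to disturb folding, oligomerization or RNA contact. That's unlikely for eight residues added after the intact domain, and expression from the native locus avoids the spontaneous activation caused by overexpression. Normal fertility and induced Xbp1 splicing in homozygotes would be reassuring.

I'd also ask whether the method suits zygotes. They offer little material and many short-tailed maternal mRNAs, but LACE-seq was built for low inputs, including oocytes, and doesn't depend on native poly(A) tails. Scarce IRE1α would mainly cost you weaker targets. The protein will be largely maternal, so the mothers must carry the tag.

Finally, formaldehyde, unlike the usual UV, also captures RNAs through neighbouring proteins such as ribosomes and the translocon. Your mild fixation limits this, and those contacts still count as association.

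I'd expect your list to be a reasonable, incomplete picture of what IRE1α associates with in an ordinary zygote, favouring abundant RNAs and longer-lived contacts. Go ahead and treat the hits as candidates, with direct binding or cleavage left for follow-up.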